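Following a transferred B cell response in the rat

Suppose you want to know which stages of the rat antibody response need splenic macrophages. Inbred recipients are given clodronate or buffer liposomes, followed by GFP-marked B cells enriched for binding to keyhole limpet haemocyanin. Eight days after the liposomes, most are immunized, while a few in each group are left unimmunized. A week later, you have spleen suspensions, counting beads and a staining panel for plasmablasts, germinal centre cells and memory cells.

Express each donor subset relative to all B cells in the same spleen whenever treatment has reduced that pool. In mice, clodronate can remove much of the splenic B cell population, and an eight-day wait does not ensure recovery. A count is pool size multiplied by frequency, so a pool one third its usual size can make three normally primed subsets all look threefold deficient.

The evidence comes from limited mouse work, and laboratories differ in what they find. The first and third steps test whether it applies to your rats.

1. Use the beads to count lymphocytes and B cells per spleen, and plot both by treatment. Keep plasmablasts in the B cell gate, including CD138-positive cells with reduced CD19 or their equivalents in your panel. Report any overall loss as a separate finding.

2. For each animal, calculate 100 × donor subset events ÷ total B cell events. This is the main comparison if the pool has shrunk. Divide by host B cells if donors form a substantial share of the total.

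3. Examine the unimmunized recipients. Similar donor frequencies across treatments support normalization. Similar donor counts despite host cell loss mean that normalization would inflate the treated response, so use counts. If neither matches, divide responding counts by the mean unimmunized donor count for that treatment. This check matters here because the donors arrived after depletion.

4. Calculate each subset as a percentage of all donor cells. Uniform loss leaves this composition unchanged.

5. Compare log-transformed normalized values, with experiment as a blocking factor. Show one point per rat beside the B cell totals and donor composition.

A subset that falls both after normalization and as a share of donor cells supports a selective effect. One that merely follows the pool gives no evidence of a specific macrophage requirement. Absolute counts remain suitable when cellularity is unchanged or the question concerns total output.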